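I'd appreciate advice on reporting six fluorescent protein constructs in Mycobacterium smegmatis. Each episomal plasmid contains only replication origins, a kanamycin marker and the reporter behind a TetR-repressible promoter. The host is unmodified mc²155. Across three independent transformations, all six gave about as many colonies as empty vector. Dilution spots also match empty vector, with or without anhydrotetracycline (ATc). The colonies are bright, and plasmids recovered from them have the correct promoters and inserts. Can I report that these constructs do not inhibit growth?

Matching spots arise when cells tolerate the amount of protein they make on both plates. In a strain containing TetR, that amount can be misleadingly low, because ATc may relieve repression only partly. An inhibitor can then go unnoticed until its plasmid is transformed into cells without the repressor.

Your host is unmodified, and your plasmids carry no tetR. There is no repressor to hold expression down, so the promoters have been active since transformation, and ATc should make no difference. The straightforward reading of your plates is right.

Go ahead with the report. For each transformation, divide the construct's colonies per microgram by those of empty vector, and show the three ratios beside representative spots. Mention the fluorescence and the sequencing, which show that the colonies make the reporters and carry intact expression cassettes. State that expression was constitutive, and describe all six as non-inhibitory at the expression achieved under these plating conditions. You need no additional host strain or ATc titration to support that conclusion.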